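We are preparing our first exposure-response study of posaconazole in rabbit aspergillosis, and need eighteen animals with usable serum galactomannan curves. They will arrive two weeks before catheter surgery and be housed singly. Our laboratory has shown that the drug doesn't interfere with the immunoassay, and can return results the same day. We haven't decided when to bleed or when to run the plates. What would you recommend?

Most people would ask about drug interference, which your laboratory has already excluded.

I would concentrate on the fact that your endpoint is a change from a starting level you haven't yet seen. If some subjects begin near the top of an assay's range, neither improvement nor worsening may show. Collecting an early sample gives little protection unless someone reads it while there is still a choice of subjects.

In rabbits, the galactomannan index can exceed 3 before infection and remain there. The cause is unknown. Such animals look like drug failures, so keeping them understates efficacy and tends to inflate the exposure target, while dropping them leaves you short of eighteen.

Run your first plates during acclimatization, before surgery. Set the eligibility cutoff in advance, starting from 0.5 and checking it against your uninfected animals. Confirm each positive with a fresh sample, and replace those that persist. Assay again within a day before inoculation, and get the results before you randomize.

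If a third fail, enrolling eighteen takes 27 on average, and 32 gives about 90% assurance. The evidence for that fraction is thin and your colony may be unaffected, so let the first batch guide your orders.

Then bleed before the first dose, every one to two days, and at euthanasia, saving those samples for a blinded batch.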